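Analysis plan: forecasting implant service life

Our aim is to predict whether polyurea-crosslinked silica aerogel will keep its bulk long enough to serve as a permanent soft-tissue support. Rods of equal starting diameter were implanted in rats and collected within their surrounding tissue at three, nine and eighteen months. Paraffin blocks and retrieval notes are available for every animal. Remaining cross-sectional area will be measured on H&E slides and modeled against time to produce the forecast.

Each area measurement arises from material that survived both the animal and the staining baths. This aerogel tolerates wax processing and sectioning but readily washes off silane, poly-L-lysine and Superfrost slides as staining begins, leaving gaps that would falsely shorten the forecast. We will therefore use glass coated with egg albumin to retain it through H&E and coverslipping. Retention is not well quantified, so we will verify it on spare sections first. Gaps will prompt recutting onto albumin, and unresolved gaps will enter the model as missing values, never as zero area.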